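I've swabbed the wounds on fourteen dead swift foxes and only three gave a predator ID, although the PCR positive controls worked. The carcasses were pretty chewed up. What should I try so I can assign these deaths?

I'd check the mouths, skin the carcasses and look for the killing bites, then swab those and any collars. Your likeliest problem is that chewed tissue holds a little degraded predator DNA in a great deal of fox blood and bacteria. Positive controls only show that the PCR works on good template.

Before skinning, sample saliva-matted fur around the punctures, avoiding the bloodiest areas. Use a lightly moistened swab followed by a dry one at three or four sites, changing gloves between them, and dry the swabs with silica or put them in lysis buffer. Clip the fur too. Extract with a trace DNA kit, elute in about 50 microlitres, and run triplicates with blanks.

Your existing extracts can tell you what else is wrong. If you used general mammal or canid primers and got fox or mixed sequence, fox DNA is swamping the reaction, so switch to species-specific mitochondrial assays under about 150 base pairs, starting with coyote. If nothing amplified, spike control DNA into a few failed extracts. A failed spike means inhibition, so dilute them 1:5 and 1:10, add BSA or clean them up. If the spike works but a short fox target fails, the DNA is degraded or was lost in extraction, and you need to resample. Some negatives may also be real, because eagles won't show up in a mammal assay and foxes killed by vehicles or disease may have no predator DNA.

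Assign the deaths mainly from the necropsy, since DNA alone can't separate killer from scavenger. Bleeding beneath punctures shows that the fox was alive. A crushed chest or neck with canine punctures roughly 3 cm apart suggests coyote, the usual killer of swift foxes, while deep talon wounds, especially on the upper neck and shoulders, and plucked fur suggest an eagle. A fox that bit an eagle may still have feathers in its mouth after those wounds are eaten. Photograph any in place, store them dry and have them identified, since foxes also eat birds. The sign is untested in swift foxes, so count eagle feathers as probable at most, and only if nothing indicates another killer. An empty mouth excludes nothing.

Combine this with site evidence, grade each case as confirmed, probable or undetermined, and accept "predation, species unknown" where necessary. For future deaths, swab in the field before bagging, ideally within 24 hours.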